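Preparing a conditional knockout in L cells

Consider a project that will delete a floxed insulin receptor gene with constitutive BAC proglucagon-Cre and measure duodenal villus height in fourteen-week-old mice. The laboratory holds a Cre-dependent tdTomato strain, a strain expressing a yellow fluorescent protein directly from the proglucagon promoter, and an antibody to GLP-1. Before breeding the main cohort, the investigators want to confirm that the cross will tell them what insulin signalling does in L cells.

The most important part of this validation is to look beneath the epithelium at fourteen weeks. In mouse small intestine, the driver labels most L cells, but it also labels GLP-1-negative mesenchymal cells in the lamina propria, the connective tissue inside each villus. This happens without any knockout. The labelled cells are undetected in newborns, sparse at day 10, often clustered by day 18 and present in adulthood. Checking only pups or only epithelium therefore gives false reassurance.

Start by choosing the tdTomato strain. The yellow reporter shows current or recent promoter activity and misses the stromal cells. Recombination of the tdTomato allele is permanent and inherited, as deletion of the receptor gene will be.

Next, breed Cre-positive and Cre-negative littermates that all carry tdTomato, and collect duodenum at fourteen weeks. Cut sections along the length of the villi so that epithelium and core are easy to distinguish. Stain for the reporter and GLP-1. A workable way to characterise the cells further is to pair the reporter with vimentin on a second set of sections and with α-smooth muscle actin on a third.

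Then keep separate tallies for epithelium and lamina propria, classifying each labelled cell by its position, shape and hormone staining together. Neither mesenchymal marker can settle the matter alone. Each stains only part of the labelled stromal population, and vimentin also appears in some L cells.

Finally, compare the genotypes. Reporter-positive mesenchymal cells that lack GLP-1 and occupy villus cores only in Cre-positive mice show that the line marks stroma. Find out whether that stroma expresses the receptor. If so, a sensible control is to test whether an epithelium-restricted driver gives the same villus phenotype.

The label does not establish what losing this receptor would do to stroma, but it does put the gene at risk there. Proceed as though some villus stroma is targeted, and describe any change in height as an effect of deletion in the proglucagon-Cre lineage.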